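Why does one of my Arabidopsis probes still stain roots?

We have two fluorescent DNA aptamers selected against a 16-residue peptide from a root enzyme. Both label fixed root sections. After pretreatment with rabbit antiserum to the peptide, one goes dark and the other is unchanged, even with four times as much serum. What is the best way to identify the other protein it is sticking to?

Sixteen residues is enough for two epitopes, so there may be no other protein. If the antibodies all favour one end, an aptamer can bind the other however much serum you add. How often this happens is unclear, but you can check your case.

Load protein A beads with that antiserum and wash. Incubate them for an hour with or without 3 µM peptide, then for an hour with 1 µM aptamer, washing three times after each incubation. Elute in 0.15 M NaOH, neutralise with equimolar HCl, and count copies in replicates by real-time PCR against standards. Divide recovery with peptide by recovery without. Enrichment of your persistent aptamer, but not the blocked one, supports a second epitope.

Then stain roots with 250 nM aptamer premixed with 12.5 µM recombinant enzyme. The signal should drop, while an unrelated aptamer's staining should survive the same treatment. Confirm by pull-down from root homogenate and an antibody blot.

Hunt for another protein if these tests fail despite sound controls. Passing cannot exclude additional targets, so stain a null mutant if you have one.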